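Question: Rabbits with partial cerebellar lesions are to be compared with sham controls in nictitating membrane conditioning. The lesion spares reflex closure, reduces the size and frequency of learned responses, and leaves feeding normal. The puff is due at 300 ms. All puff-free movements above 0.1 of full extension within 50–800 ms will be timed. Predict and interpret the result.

Model answer: The groups are compared on one property while differing in another that affects its measurement. Such a difference tends to be credited to the property under study. An MRI index of water movement along brain vessels, for example, reads high wherever nerve fibres cross in the same direction.

Here, small spontaneous movements may pass the threshold and form a greater fraction of the lesioned animals' detections. Their onsets and peaks would then be more variable and displaced toward 425 ms, imitating a timing deficit. This happens with mouse eyelids, but is only a suspicion for rabbit membranes, which may be quieter.

Test it by applying the detector to stimulus-free recordings and plotting amplitude against latency, where contamination should appear as small events with no preferred time. Include trial amplitude in the main onset and peak models, provided that the groups overlap in size. Because a lesion could really change size and timing together, give the unadjusted estimates too, and see whether the difference remains among similarly large responses.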